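Anyone recording from a retina would take a sharp spectral peak as a sign of good technique. From my reading, though, urethane anaesthesia itself narrows and slows the spontaneous oscillation in degenerating mouse retina, by an unknown route. My note to myself is that something given to every subject to permit measurement can shape the result, with no group left to reveal it.

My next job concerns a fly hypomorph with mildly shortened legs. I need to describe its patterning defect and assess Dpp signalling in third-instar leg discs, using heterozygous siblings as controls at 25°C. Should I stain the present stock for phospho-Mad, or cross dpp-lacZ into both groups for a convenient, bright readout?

The reporter would be my urethane, present throughout and easily mistaken for background. If it aggravated the mutant, I'd overstate what the allele does. I can't simply look up a safer reporter as I might an anaesthetic, since any effect may depend on this particular weakened genotype.

There is a precedent in the eye. With partial APC/C depletion, dpp-lacZ can stop the differentiation furrow from forming when it would otherwise just advance poorly, while controls stay normal. For legs, that's only grounds for suspicion.

I'll take the phospho-Mad route and describe the legs in reporter-free animals. If I later need dpp transcription too, I'll raise mutants and controls with and without the reporter and score leg morphology in all four. I'll accept it only if the mutant's defect stays the same while having room to get worse.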